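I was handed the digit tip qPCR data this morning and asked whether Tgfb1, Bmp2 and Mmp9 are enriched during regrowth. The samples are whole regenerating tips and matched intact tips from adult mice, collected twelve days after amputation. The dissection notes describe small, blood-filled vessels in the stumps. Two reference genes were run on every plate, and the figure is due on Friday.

Those vessels make me pause over whether red cells could be supplying the transcripts. That concern arises in animals with nucleated erythrocytes. In adult newts, the cells carry growth factor and metalloprotease RNA and crowd into blastema vessels, which can lift a bulk measurement with no change in resident cells. Labs have had mixed results on this, so anyone with newt samples should check their own blood and sections.

My samples are from mice, though. Mature mammalian red cells have no nuclei, and that mechanism does not apply. I have no reason to purify erythrocytes or estimate their share from globin.

I will do the normal analysis. After checking the controls, amplification efficiencies and reference gene stability, I will average technical replicates and subtract the mean reference Ct from each target Ct. I will compare these ΔCt values between matched tips, treating each mouse as one replicate, and plot fold changes as 2^(−ΔΔCt) with confidence intervals. Any supported increase goes into Friday's figure as enrichment in regenerating digit tissue.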